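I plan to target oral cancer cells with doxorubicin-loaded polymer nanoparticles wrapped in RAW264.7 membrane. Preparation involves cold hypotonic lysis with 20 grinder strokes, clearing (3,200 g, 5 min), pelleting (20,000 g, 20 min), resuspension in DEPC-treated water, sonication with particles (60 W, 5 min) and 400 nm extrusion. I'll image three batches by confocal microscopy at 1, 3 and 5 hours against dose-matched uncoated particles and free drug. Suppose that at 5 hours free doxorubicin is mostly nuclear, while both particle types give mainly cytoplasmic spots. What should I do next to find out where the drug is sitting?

If this experiment misled me despite good controls, where would the fault lie? I'd first look at the membrane preparation, since neither uncoated particles nor free drug can show whether macrophage receptors survived. Cold lysis, brief sonication and extrusion generally retain membrane proteins, though, provided the sample stays cool. Losses would have to be extensive to abolish targeting, and would mainly change how much enters the cells. Both particle types should enter by endocytosis, so similar spots give me no reason to suspect a failed coat.

The other step I can't check with those controls is equating brightness with drug quantity. Doxorubicin is quenched both when packed in particles and when bound to DNA, so I could underestimate a modest nuclear share. Still, the free drug shows that nuclear doxorubicin is visible in these cells, making it unlikely that comparable delivery from particles has been missed. My likeliest reading is that much of the drug is in endosomes and lysosomes, either still encapsulated or released and trapped by their acidity.

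I would therefore do live-cell colocalisation next, using a far-red lysosomal stain and Hoechst, with single-colour controls because doxorubicin emits broadly. A covalent, spectrally separate label on the polymer would show whether drug and carrier remain in the same compartment, and an early endosome marker such as Rab5 would help identify any spots outside lysosomes. I'd measure overlap and nuclear intensity at 1, 3 and 5 hours, then wash and follow the cells to about 24 hours. I expect mostly endolysosomal spots at 5 hours for both formulations, followed by rising nuclear signal as drug is released. If the spots persist without that rise, I'd compare release at pH 5 and 7.4 to see whether the polymer is holding on to its cargo.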